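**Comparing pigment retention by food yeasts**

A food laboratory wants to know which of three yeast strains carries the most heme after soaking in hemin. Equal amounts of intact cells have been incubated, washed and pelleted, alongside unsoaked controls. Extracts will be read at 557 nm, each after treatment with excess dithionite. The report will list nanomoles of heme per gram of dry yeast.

Strong pyridine causes trouble when the question is how much hemin living yeast have reduced. Contact with a 40% reagent raises the ferrous signal, probably through cell damage, so such work requires a brief 10% wash. Here, however, dithionite reduces all the heme before measurement. Any earlier reduction leaves the answer unchanged, and the conventional total-heme assay is appropriate.

Suspend each pellet in a known volume of 40% pyridine in 0.2 M NaOH and extract thoroughly. Centrifuge, then dilute the supernatant with an equal volume of buffer. To 900 µL, add 10 µL of fresh 0.5 M dithionite in 0.5 M NaOH, and scan from 500 to 600 nm until the peak is fully developed.

For a 1 cm path, heme in µM equals 1000 × A557 / 34.7 after blank and baseline correction. Multiply by the dilution factor and the extract volume in milliliters to obtain nanomoles, then divide by dry mass. The unsoaked controls show the contribution of native heme. A gentler extraction would offer no advantage.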